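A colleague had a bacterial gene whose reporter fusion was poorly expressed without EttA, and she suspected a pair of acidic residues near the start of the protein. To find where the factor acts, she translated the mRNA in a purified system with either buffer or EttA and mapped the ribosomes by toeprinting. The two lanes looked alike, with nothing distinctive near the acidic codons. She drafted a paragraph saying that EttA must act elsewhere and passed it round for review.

The conclusion does not follow from these lanes. A toeprint requires a ribosome that stays on the mRNA, and acidic nascent peptides can destabilise ribosomes. If they fall off at the motif, there is no band for EttA to clear.

The most useful change is to add EttA-EQ2, in which glutamines replace both catalytic Walker B glutamates. It binds ribosomes with an empty E site and cannot hydrolyse ATP to leave. Some ribosomes will be trapped at the start codon, but enough can elongate to be caught at the motif. She should repeat the experiment as follows.

1. Purify active EttA and EttA-EQ2, keeping the mutant repressed until induction because it arrests growth.
2. Make the native template and a neutralised one, with the acidic residues changed to asparagine or glutamine.
3. Translate each with buffer, active EttA or mutant, giving six reactions. Begin with 5 µM protein, and lower the mutant if it gives only an initiation band.
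4. Mark initiation on both templates with retapamulin or thiostrepton, and run ribosome-free controls and sequencing ladders.
5. Place the P-site codon about 15–16 nucleotides upstream of each toeprint.

Because the mutant itself inhibits translation, an internal band counts only if it vanishes on the neutralised template under the same treatment. Such a band, seen with the mutant but not with buffer, suggests a captured unstable complex. A weaker band there with active EttA is compatible with rescue. A buffer band cleared by EttA would instead indicate a stable stall.

She should then test point mutations in her reporter, since the P site may fall on an acidic codon or its neighbour. Claiming drop-off would take a separate assay, such as detecting released peptidyl-tRNA. Support for this approach is qualitative and limited to EttA on a few templates, so these checks matter.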